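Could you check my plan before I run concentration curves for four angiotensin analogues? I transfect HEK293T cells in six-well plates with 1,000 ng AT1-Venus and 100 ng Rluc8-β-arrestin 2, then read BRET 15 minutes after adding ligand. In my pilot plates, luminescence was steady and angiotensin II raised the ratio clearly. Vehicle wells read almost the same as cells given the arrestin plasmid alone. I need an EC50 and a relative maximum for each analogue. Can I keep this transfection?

Keep your transfection and run the curves. An excess of acceptor-tagged receptor is the usual design, and your pilot supports it.

That design causes trouble when a receptor is active enough without ligand to recruit much of the arrestin beforehand. Vehicle wells then sit well above donor-only cells, agonists have little left to recruit, and receptor DNA has to come down. Your vehicle wells nearly match the donor-only cells, so there is no appreciable basal recruitment to hide a response.

Prepare about ten half-log dilutions of each analogue, spanning both plateaus. Put vehicle, donor-only cells and a full angiotensin II curve on every plate, and keep the 15-minute read. Divide Venus emission by luciferase emission for each well, then subtract the mean vehicle ratio to obtain ΔBRET.

Fit ΔBRET against log concentration with a four-parameter logistic curve. Report each EC50, and express each fitted maximum as a percentage of the angiotensin II maximum on the same plate. Repeat with at least three independent transfections to estimate the uncertainty.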